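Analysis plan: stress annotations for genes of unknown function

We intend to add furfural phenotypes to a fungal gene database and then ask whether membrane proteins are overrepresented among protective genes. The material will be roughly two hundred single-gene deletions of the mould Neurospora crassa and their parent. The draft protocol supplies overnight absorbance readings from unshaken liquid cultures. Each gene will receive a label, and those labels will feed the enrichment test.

The enrichment result depends on the negative labels being trustworthy. Overnight absorbance cannot secure them, because a deletion in this mould can grow normally in still liquid and be clearly furfural-sensitive on agar. The formats may emphasize different stages of growth, or the defect may surface only under the more prolonged stress of agar. Mislabelled genes would enter the comparison group and could hide or distort an enrichment.

1. Every strain will be tested in liquid and on agar at 0, 15, 30 and 60 mM furfural, alongside the parent. Agar testing will include the strains that look normal in liquid. The range is needed because some differences are restricted to moderate doses and others to the highest.

2. Static liquid cultures will be read every 15 minutes for 20 hours against blanks with matching furfural. Lag and final growth will be stored separately.

3. Colonies will be tracked for several days, with lag and subsequent extension recorded. The strongest dose halts even the parent for close to two days. We will calculate R = treated extension rate ÷ untreated extension rate, and compare each mutant's R with the parent's to allow for slow baseline growth.

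4. Germinated conidia will be counted at four and six hours, with and without 30 mM furfural. Either growth assay can miss a germination change.

5. Differences will be retested with independent cultures. Each annotation will state the direction, format, dose and measure.

6. A repeatable phenotype most likely comes from the deletion. We will mark the link as confirmed when restoring the gene corrects the phenotype in the assay that revealed it.

For the enrichment test, we will count a gene as protective if its deletion is reproducibly sensitive on any measure. We will assign "no phenotype detected" only when every measure is normal, and leave incompletely tested genes out of the analysis.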